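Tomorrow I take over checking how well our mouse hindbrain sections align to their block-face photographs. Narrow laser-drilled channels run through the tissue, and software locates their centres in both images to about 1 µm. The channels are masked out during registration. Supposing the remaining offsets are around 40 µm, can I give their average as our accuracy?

I will map each channel centre from its section onto the photograph, measure the distance to its partner, and average those distances.

That average would need more thought if someone were choosing anatomical points by eye, because placement error dominates once alignment is good enough. These centres are located to about 1 µm, which hardly matters beside 40 µm, and they don't guide the fit. There is no annotator's share for a simulation to uncover. I will report the plain average as our alignment error.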